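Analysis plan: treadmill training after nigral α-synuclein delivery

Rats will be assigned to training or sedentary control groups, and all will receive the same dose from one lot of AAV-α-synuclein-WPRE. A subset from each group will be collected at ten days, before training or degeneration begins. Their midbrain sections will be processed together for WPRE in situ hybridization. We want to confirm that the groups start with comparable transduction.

We will compare WPRE density directly. Density misleads when a control vector lacks an open reading frame, because its RNA tends to give weak puncta despite good delivery. Our controls receive the same coding vector as the trained rats, so that concern does not arise.

A blinded analyst will measure background-subtracted nigral density at matched levels with fixed, unsaturated settings, then average the sections for each rat. One placement and intensity criterion will apply to everyone. We will report the ratio of group means with its confidence interval and investigate any shortfall as a possible delivery problem.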